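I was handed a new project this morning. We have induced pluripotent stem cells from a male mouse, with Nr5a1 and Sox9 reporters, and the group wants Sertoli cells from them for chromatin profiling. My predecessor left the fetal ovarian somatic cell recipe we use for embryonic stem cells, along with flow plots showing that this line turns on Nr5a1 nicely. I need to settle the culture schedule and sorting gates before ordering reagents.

Those plots only tell me that the cells become gonadal. Even with a Y chromosome, this recipe gives high Foxl2 and little Amh, so I would probably be profiling ovarian-like chromatin. The reagent I need to order is the WNT inhibitor IWR1.

I'll begin with 42 hours of epiblast-like induction, then move into supplemented Glasgow's medium with 10% KnockOut Serum Replacement, reportedly better than 15%. Day 0 aggregates get 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. CHIR99021 might have a lingering feminizing effect, but that is unproven, and I need it for Nr5a1. Day 2 medium contains 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.

Day 4 is the change I must get right: 20 μM IWR1 alongside the usual 20 ng/mL BMP4 and 2 ng/mL FGF9. I'm tempted to drop BMP4, given its ovarian role in embryos, but working Sertoli-like cells arise with it present, and removing it would be a guess. Pushing FGF9 to 100 ng/mL won't do the inhibitor's job. Nor will I borrow the familiar 2 μM IWR1 dose, since the minimum needed is unknown.

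Day 6 is too early, so I'll book the sorter for day 8 and take Nr5a1-high, Sox9-high, PDGFRα-negative cells. Wells without IWR1 should leave that gate nearly empty. Within Nr5a1-positive cells, I want treatment to raise Amh, Dhh and Hsd17b3 and reduce Foxl2, Fst and Rspo1. I'll also stain for AMH and PAX8, since Pax8-positive supporting-like cells can inflate a Sox9 count.

The method comes from a few embryonic stem cell lines, so I can't assume it transfers to mine. Any claim of function would require grafting into neonatal tubules, ablating host Sertoli cells and finding spermatids in donor-lined tubules five to seven weeks later.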